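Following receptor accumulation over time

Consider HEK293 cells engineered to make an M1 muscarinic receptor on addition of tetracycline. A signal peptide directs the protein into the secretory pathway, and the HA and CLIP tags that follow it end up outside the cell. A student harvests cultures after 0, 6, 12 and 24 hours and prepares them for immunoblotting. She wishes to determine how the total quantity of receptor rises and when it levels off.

Although every receptor molecule is made with both tags, the two need not report the same population. Anti-HA can lose recognition as the receptor matures, and denaturation does not necessarily restore it. An HA time course might therefore plateau when the small immature pool reaches steady state, while the larger, N-glycosylated pool continues to grow unseen.

The appropriate probe is an anti-SNAP antiserum that binds CLIP. Two additional samples make its blot interpretable. Parental cells identify unrelated bands, and cells induced in the continuous presence of about 6 µM tunicamycin identify the mature band, which is replaced by a faster one. For each time point, background-corrected intensities give:

Total receptor = (mature + immature) / loading signal

The ratio mature / (mature + immature) tracks processing, while near-saturating radioligand binding offers a separate test of the rise.

How widely anti-HA behaves this way is unknown, as the evidence concerns a single construct and reagent. The student can settle her own case by probing duplicate lanes with each antibody and looking for matching patterns.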